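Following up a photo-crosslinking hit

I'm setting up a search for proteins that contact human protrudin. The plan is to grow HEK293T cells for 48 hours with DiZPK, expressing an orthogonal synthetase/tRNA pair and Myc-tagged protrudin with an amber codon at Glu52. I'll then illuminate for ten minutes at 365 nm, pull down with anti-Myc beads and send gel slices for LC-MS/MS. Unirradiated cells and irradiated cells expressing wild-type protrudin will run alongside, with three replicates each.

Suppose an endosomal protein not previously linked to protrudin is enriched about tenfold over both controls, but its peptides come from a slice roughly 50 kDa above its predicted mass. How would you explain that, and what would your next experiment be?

The size of the shift is informative. Protrudin is about 46 kDa, a little more with Myc, and a DiZPK crosslink survives SDS and reduction. A partner joined to one protrudin should therefore run roughly 50 kDa high while still yielding its ordinary peptides.

Could glycosylation, ubiquitination or anomalous membrane-protein migration put it there instead? Each can shift a band, but none readily explains tenfold enrichment requiring both light and the DiZPK construct. Ordinary co-purification should appear in the unirradiated sample, and general UV damage in the irradiated wild type.

I also considered whether replacing Glu52 mislocalises or disables protrudin. The substitution removes a charge near its Rab-binding region and could alter an affinity, but it leaves the membrane hairpins, FFAT motif and FYVE domain intact. Creating a spurious partner would probably require substantial mistargeting or misfolding, whereas an endosomal protein is just what protrudin should meet at ER–endosome contacts.

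The likeliest explanation is a covalent one-to-one adduct, with the candidate lying within reach of residue 52. I would next repeat the crosslinking with the same controls, denature the lysate in SDS, dilute it, immunoprecipitate the candidate and blot for both it and Myc. Expect a band positive for both, about 50 kDa above the free candidate, only in irradiated DiZPK samples. Then use proximity ligation or native co-immunoprecipitation with endogenous, wild-type protrudin to establish that the association also occurs without the substitution or overexpression, remembering that a transient contact may not survive native lysis.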